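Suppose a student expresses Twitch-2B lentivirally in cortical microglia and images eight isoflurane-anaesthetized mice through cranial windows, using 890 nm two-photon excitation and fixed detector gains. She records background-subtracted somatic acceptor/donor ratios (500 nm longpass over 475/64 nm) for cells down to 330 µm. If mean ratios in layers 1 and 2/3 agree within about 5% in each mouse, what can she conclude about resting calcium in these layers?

We're dividing yellow light by cyan, so expression level and excitation loss largely cancel. What might not cancel is the trip out of the brain. Cyan scatters somewhat more, which could raise the ratio in deeper cells. But two-photon detectors collect scattered photons too, so scattering doesn't simply mean loss. Haemoglobin also absorbs in both bands, including strongly around 540–580 nm, which can push the other way. Over a couple of hundred micrometres between layers, we'd roughly expect a bias of a few percent, perhaps more under large vessels.

For that to mislead us here, deeper microglia would need lower calcium by just enough to cancel the bias in all eight mice, despite differences in windows and vasculature. A small difference could hide that way, but a large one is unlikely to.

Could the ratios agree because the sensor can't see resting calcium? Twitch-2B has a dissociation constant near 200 nM and a large ratio range, so it responds at plausible resting levels of roughly 50–100 nM. It is neither saturated nor blind there, although 5% in ratio needn't mean 5% in concentration.

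She can reasonably conclude that mean resting somatic calcium is similar in labelled microglia of layer 1 and layer 2/3 down to 330 µm, within the resolution of this ratio measurement. That applies to transduced cells under a window during isoflurane anaesthesia. Absolute concentrations would need calibration, and the result doesn't address processes or awake animals.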